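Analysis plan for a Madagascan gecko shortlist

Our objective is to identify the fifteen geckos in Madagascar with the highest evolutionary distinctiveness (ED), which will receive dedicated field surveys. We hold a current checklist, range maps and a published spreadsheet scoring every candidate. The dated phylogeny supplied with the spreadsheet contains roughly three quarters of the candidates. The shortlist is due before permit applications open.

Sorting the spreadsheet would equate potentially sound tree-derived scores with imputed ones, whose errors go either way depending on the method. We will therefore identify each score's source and recalculate. Missing species will be placed within their genus or family across many dated trees of all geckos. We will rank by median fair-proportion ED from picante::evol.distinct, restricting to Madagascar afterwards. Published findings conflict, so median log(old/new) per method will test for bias here. Should recalculation fail, imputed species will be admitted or excluded only on independent evidence, and otherwise reported as unresolved.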